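A target that a reagent cannot reach looks just like a target that is missing or unresponsive.

In whole flatworms, fluorescent RNA probes label deep cells poorly. A clearing solution brightens those cells, possibly by removing lipids and loosening the tissue. Their RNA was there all along.

In drinking-water biofilms, bacterial clusters can stain as hollow shells, probably because little dye gets inside. Measured volume can then stay level while the bacteria multiply. In both cases, an apparent fact about biology may really describe access.

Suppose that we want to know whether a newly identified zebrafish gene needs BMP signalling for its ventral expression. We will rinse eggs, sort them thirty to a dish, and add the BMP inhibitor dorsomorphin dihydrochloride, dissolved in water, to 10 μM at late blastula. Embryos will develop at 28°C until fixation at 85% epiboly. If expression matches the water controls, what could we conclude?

The inference relies on an externally applied reagent reaching enclosed cells. Whatever holds it back will make those cells seem indifferent to it, and rinsed eggs still have their envelope, the chorion.

| System | Reagent | Likely obstacle | Misreading |
|---|---|---|---|
| Flatworm | Probes | Overlying tissue | Little RNA |
| Biofilm | Dye | Dense cluster | No growth |
| Embryo | Inhibitor | Chorion | No need for BMP |

Unchanged expression would therefore be inconclusive. This treatment moderately dorsalizes dechorionated embryos, expanding dorsal tissues at the expense of ventral ones, but is reported to do much less with chorions on. Restricted entry is the probable explanation, although it is untested and the observation comes from one laboratory.

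Remove the chorions before dosing. At about 3 hours, put both groups in 0.5 mg/mL pronase until the first chorions collapse, wash three times in E3 medium, and keep the embryos submerged on agarose. Add 10 μM drug at 4–4.3 hours. Interpret the new gene only after confirming that treated siblings have lost the ventral domain of cyp26a1 expression at 85% epiboly.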